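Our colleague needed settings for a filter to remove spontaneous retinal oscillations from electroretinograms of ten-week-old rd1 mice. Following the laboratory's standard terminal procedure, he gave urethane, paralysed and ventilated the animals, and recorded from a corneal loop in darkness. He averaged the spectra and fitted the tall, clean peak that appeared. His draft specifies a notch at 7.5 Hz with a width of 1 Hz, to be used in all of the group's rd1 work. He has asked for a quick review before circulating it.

Most of us would also start with urethane and trust so clean a peak, but the drug itself slows and sharpens this rhythm. Under ketamine/xylazine, expect 10-15 Hz, consistent with isolated retina, and a width near 5 Hz, which his notch would largely miss. He should record fresh mice under ketamine (87.5 mg/kg) and xylazine (10 mg/kg) intraperitoneally, with timely top-ups, and refit without pooling the datasets. Paralysis and ventilation are not responsible. The filter will probably need a centre of 11-13 Hz and at least 5 Hz of bandwidth. Evidence is limited and lacks awake recordings, so it should remain tunable.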